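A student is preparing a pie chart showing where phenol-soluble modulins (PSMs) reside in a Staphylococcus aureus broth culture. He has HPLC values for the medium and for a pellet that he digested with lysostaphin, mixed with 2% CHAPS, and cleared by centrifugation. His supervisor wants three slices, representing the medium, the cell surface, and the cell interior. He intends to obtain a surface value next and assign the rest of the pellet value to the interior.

**Question 1. Will subtraction give him the interior slice?**

No. Subtraction requires the lysate to contain all the cell-associated peptide. Yet lysis followed by CHAPS recovers less PSM than a CHAPS wash of intact cells, so his interior slice could come out negative. The peptides may adsorb to freed proteins or lipids and be discarded during clearing. That cause is unconfirmed, and little is known about how the loss varies among strains.

**Question 2. How should he obtain the surface value?**

He must start from undigested cells.

1. Pellet 5 ml of overnight culture, keeping the medium for separate analysis.
2. Vortex the cells in 300 µl of 6 M guanidine hydrochloride for 10 minutes, and spin for 5 minutes at about 20,000g.
3. Dry the supernatant, extract with 1 ml of 40% acetonitrile, and spin again. Dry 800 µl, dissolve it in 300 µl of water, clarify, and inject 100 µl.
4. Use a polymeric reversed-phase column at 1 ml/min with 0.1% trifluoroacetic acid, reading at 215 nm. Hold 50% acetonitrile for about 32 minutes to resolve PSMα1 from δ-toxin, then rise to 90% over 18 minutes.
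5. Convert each peak to mass with its N-formylated standard, and divide by 1.33 ml, the culture equivalent injected.
6. Compare equal cell equivalents of wash and lysate by SDS-PAGE. The wash should have fewer bands.

**Question 3. What can his chart honestly show?**

It can show the medium and the extractable surface pool as shares of recovered PSM, with the interior noted as undetermined. To gauge his own losses, he can process intact and lysed portions of one pellet, each with and without a known spike added before centrifugation. Recovery is (spiked result − unspiked result) / amount added. This checks the extraction but does not supply the third slice.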